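Seeing a wound-responsive gene active in cotton seedlings, you might decide that it is normally switched on. But if the seedlings were inoculated with Agrobacterium to deliver a reporter, the procedure itself provokes such activity, with some bacterial strains provoking more than others.

You might equally dismiss a batch of muscle precursor cells as bad at forming fibres. Yet delivering DNA with the polymer GenJet while they are suspended leaves few able to do so, possibly because of detachment and concentrated polymer. Each time, a consequence of the method passes for a trait of the cells.

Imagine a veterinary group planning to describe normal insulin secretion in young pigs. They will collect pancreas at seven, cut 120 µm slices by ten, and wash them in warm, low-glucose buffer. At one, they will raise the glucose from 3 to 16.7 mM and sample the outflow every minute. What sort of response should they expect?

Only three hours separate a physical assault from a test of ordinary behaviour. In disturbed cells, alarm responses tend to rise while specialised work falls away. The disturbance here is slicing, where before it was gene delivery, and releasing insulin is specialised work, more like building a fibre than expressing a wound gene. The group should suspect that the response will be smaller than the tissue can give, making the pigs seem sluggish secretors.

That prediction has support from human pancreas, although the evidence is limited. Cutting temporarily dampens glucose-stimulated secretion, probably through stress, and hours of rinsing don't appear to bring it back. Human baselines should be taken after about 24 hours of well-oxygenated culture.

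To find out whether pigs need the same, the group should test alternate slices that afternoon and the next day, holding the second set at 30 °C on gas-permeable dishes, with protease inhibitors and fresh medium every 8–12 hours. If rested slices respond better, those should supply the baseline.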